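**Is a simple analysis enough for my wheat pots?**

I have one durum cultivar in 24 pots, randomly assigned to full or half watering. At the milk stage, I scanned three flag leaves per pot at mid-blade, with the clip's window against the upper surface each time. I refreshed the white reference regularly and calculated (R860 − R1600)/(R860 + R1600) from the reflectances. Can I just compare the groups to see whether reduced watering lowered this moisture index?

Yes, you can. This index causes trouble when scans from opposite faces are pooled or compared. Wheat flag leaves give a stronger near-infrared return and a weaker 1600 nm return from below, so they score wetter that way up, even though the deep water bands suggest the reverse. That probably comes from leaf structure or composition. With mixed faces, you would need to test the index for face bias or estimate water thickness with a leaf model.

You put the window on the upper surface every time, so switching faces cannot have contributed to your group difference. There is no need to rescan or correct anything.

Average the three index values within each pot, since the pot received the treatment. Plot the pot means to look for outliers, then compare the groups with Welch's t-test. Report the difference and its 95% confidence interval, and state the surface in your methods. A lower mean under half watering can be read in the usual way, as consistent with less leaf water.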